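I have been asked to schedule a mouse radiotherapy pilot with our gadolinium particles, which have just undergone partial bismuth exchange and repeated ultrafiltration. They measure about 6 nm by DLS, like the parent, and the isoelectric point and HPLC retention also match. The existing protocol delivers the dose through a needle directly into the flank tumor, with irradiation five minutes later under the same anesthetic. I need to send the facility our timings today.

Postponing irradiation to wait for blood clearance would solve the wrong problem here. That concern arises with intravenous particles near the renal threshold, where reprocessing may cause a size shift that DLS misses and prolong circulation. Then I would want Taylor dispersion sizing and a new blood and tumor time course. Our dose goes straight into the tumor and is irradiated within minutes, so kidney filtration does not set the timing. I will keep the five-minute interval, check injection placement as usual and send the schedule.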